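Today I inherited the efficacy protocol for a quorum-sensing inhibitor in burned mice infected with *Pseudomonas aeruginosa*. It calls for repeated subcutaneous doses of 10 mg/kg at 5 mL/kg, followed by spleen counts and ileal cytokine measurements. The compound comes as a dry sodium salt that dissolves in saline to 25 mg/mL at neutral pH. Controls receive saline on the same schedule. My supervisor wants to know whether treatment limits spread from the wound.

Before approving the controls, I should ask whether the injection liquid could treat the infection. That happens when an insoluble compound is carried in DMSO and PEG400, which inhibit *Pseudomonas* and dampen inflammation. The control animals then become less ill, and a useful drug has little left to improve.

Our required concentration is the dose divided by the dosing volume, so 10 mg/kg divided by 5 mL/kg gives 2 mg/mL. The salt dissolves in saline at more than ten times that level. It goes straight from powder into saline, and no organic solvent reaches the mice. The saline group is therefore both the matched control and the proper measure of disease without the drug.

I will go ahead with the protocol as written. I will prepare and sterile-filter the solution, confirm its concentration, randomize the animals and give both groups identical volumes at identical times. Then I will compare log spleen counts and cytokines between the groups. Screening other formulations or adding a second control arm would gain nothing.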